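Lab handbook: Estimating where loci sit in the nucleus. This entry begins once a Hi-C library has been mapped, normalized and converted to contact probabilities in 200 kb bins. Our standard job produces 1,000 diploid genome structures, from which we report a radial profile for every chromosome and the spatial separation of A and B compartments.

1. Give interchromosomal contacts their own final cutoff of about 0.002, equivalent to two structures per thousand. Rare contacts collectively hold chromosomes in position, and even 0.008 removes too many.
2. Work downward through probability stages, alternating contact assignment and coordinate optimization to convergence, so each batch enters a settled model.
3. Finish the schedule however few restraints are violated, because omitted contacts cannot register as violations.
4. Compare profiles and compartment separation across late stages and independent runs. Stage differences exceeding run differences reveal continuing cutoff dependence.
5. Check positions against withheld imaging, TSA-seq or lamin DamID. Plausible folding can conceal misplaced chromosomes, and our default has thin, simulation-only support that does not cover noisy libraries.
6. If interchromosomal capture is poor, add available DamID and FISH restraints to supply the missing positional information. Consider DamID for flat nuclei too.
7. Recalibrate whenever resolution, population size or software changes, since the value may not transfer. Simulate a map from a known population, rebuild in triplicate at several cutoffs, and select one that recovers its radial profiles.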